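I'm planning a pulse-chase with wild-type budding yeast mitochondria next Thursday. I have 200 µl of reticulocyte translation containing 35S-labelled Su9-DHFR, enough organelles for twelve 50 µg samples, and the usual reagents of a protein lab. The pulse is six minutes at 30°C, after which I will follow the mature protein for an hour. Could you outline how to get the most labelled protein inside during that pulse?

How much reticulocyte-made precursor enters mitochondria depends on the lysate that accompanies it as well as on its folding. Strong presequences appear to recruit targeting factors there. Ammonium sulfate precipitation followed by urea unfolds DHFR, yet can lower Su9-DHFR import, probably by removing those factors, although the mechanism is unsettled for Su9. So use your translation as it is.

On Thursday, give the mitochondria ten minutes at 30°C in import buffer with 2 mM each of ATP and NADH. Add undiluted lysate as the final ingredient and mix straight away. After six minutes, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

Beforehand, spend a few samples raising the lysate from 1% by volume to find where loading levels off. You can also test a denatured portion of the same translation. Digest with proteinase K at 100 µg/ml for 30 minutes on ice, and include a depolarised control, since folded DHFR can survive digestion. Change preparation only if the absolute protected mature signal improves.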